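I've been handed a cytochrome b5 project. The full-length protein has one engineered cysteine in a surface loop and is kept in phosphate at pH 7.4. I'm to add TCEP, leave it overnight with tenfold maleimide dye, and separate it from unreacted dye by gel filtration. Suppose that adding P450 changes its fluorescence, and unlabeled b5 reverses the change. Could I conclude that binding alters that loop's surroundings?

Free dye is the obvious suspect for a false signal, but the column takes care of that.

I'm less comfortable inferring a molecule's identity from what its preparation was supposed to do. Active mixtures work on any group that they can, so the product may carry changes nobody ordered. Proteins translated in reticulocyte lysate, for instance, can emerge already phosphorylated by the lysate's enzymes.

My unordered change would be dye on lysines, which these overnight conditions produce. Even cysteine-free b5 can become a probe with a reversible binding signal. I could conclude that the proteins bind, but I might credit the loop with a response arising somewhere else.

The loop could even be almost unlabeled, since b5's engineered cysteines can pair into disulfide dimers that TCEP doesn't split. I'll try 10 mM DTT for 30 minutes, and proceed only when a nonreducing gel shows essentially all monomer. Then I'll desalt thoroughly and immediately label for two hours with fivefold dye. I'll make the claim about the loop only if tandem mass spectrometry of a tryptic digest finds dye on its cysteine and nowhere else.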